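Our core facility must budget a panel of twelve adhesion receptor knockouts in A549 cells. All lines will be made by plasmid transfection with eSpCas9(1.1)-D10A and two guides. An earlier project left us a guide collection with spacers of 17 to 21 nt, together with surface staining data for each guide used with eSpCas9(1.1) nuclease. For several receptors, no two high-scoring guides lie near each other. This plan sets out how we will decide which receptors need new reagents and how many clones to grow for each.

Both decisions depend on the best pair available for each receptor, which the inherited scores cannot identify. Guides that are weak with the nuclease, including those with long or short spacers, can work well in D10A pairs. Filtering on those scores or on length could make us pay for needless redesign and grow extra clones from inferior pairs. The budget will instead rest on a direct nickase screen.

1. We will enumerate every opposite-strand, PAM-out pair spaced up to about 100 bp apart from the entire collection, seeking several partners for each guide.

2. Each pair will be transfected with eSpCas9(1.1)-D10A on three independent occasions. Controls will comprise a non-targeting guide and each guide alone with nickase, with total DNA matched. Single-guide wells should show little knockout and will not be ranked.

3. We will record transfection near day 3 and receptor loss near day 10. Pairs will be ranked by (receptor-negative fraction − background) / transfected fraction, with replicate spread defining ties. A guide leaves the list only if every pair containing it is clearly beaten.

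4. Leading pairs will be repeated and sequenced across both nick sites, where deletions should predominate. The strongest reproducible pair will be adopted, with predicted off-targets separating equals.

5. Where all pairs are weak, we will try ordinary or Sniper D10A first. New spacers will be funded only if that gives no acceptable result or no suitably placed pair exists.

6. For each adopted pair, p will be the background-corrected negative fraction in the population actually used for cloning, without division by transfection. Obtaining three knockout clones requires 3/p surviving clones on average, and we will budget twice that number as a margin.

No rescue rate will be assumed in advance. Evidence for rescue covers few targets and may not extend to two inactive guides or a mismatched 5′ G, so each receptor's cost remains provisional until its pairs are measured.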